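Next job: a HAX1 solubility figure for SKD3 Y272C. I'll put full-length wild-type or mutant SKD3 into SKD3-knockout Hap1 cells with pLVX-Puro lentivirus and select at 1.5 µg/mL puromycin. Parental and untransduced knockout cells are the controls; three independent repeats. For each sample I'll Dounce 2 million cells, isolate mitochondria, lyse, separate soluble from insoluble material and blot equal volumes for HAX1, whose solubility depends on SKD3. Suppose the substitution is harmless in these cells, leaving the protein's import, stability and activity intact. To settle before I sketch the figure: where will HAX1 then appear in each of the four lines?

HAX1 stays soluble in the mitochondrial intermembrane space when SKD3 is working, so the prediction depends on whether each transduced line gets enough active enzyme there. Your full-length constructs carry the targeting sequence, and the knockout should retain the machinery to import and process them.

Separate transductions could give different amounts of the two transgenes, making a dose difference look like an effect of the mutation. For that to change the picture, however, one pool would have to fall below the level needed to keep HAX1 soluble. The constructs share a vector and promoter, puromycin removes untransduced cells, and this kind of expression usually reaches or exceeds the endogenous level. A two- or threefold difference between pools should therefore matter little, although a minority of poorly expressing cells could leave a little extra HAX1 in either pellet. Probing the same samples for SKD3 will show whether both pools have enough of the mature form.

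Mitochondrial recovery from 2 million Dounced cells will also vary, so equal volumes may give unequal total signal between lines. That scales a sample's soluble and insoluble bands together and should not reverse their relationship. Resuspend each pellet to the same volume as its supernatant and compare the two within each sample.

Sketch HAX1 mainly in the soluble fraction for parental cells, and mainly in the insoluble fraction, with a weak or absent soluble band, for the untransduced knockout. Both the wild-type and Y272C lines should show HAX1 back in the soluble fraction, resembling each other and approaching the parental pattern, perhaps with a faint residual pellet band. If the substitution is harmless, the untransduced knockout will be the only line that stands apart.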